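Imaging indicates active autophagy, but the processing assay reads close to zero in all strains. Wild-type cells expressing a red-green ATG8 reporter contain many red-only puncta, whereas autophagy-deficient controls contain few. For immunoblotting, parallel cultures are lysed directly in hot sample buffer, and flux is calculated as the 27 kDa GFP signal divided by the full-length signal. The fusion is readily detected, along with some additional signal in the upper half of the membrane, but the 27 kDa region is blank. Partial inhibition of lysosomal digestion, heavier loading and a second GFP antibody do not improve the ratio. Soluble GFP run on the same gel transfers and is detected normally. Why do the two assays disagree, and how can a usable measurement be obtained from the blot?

The likeliest explanation is that you are measuring the wrong product. Lysosomal proteases can remove ATG8 while leaving the two fluorescent proteins joined, giving a fragment of about 55 kDa beneath the roughly 70 kDa fusion, with no detectable free GFP. That may well be your additional upper signal. Acid quenches GFP without necessarily destroying it, so the fragment looks red-only in cells but still binds GFP antibody. It would also explain why inhibition, loading and antibody changes didn't help.

The product may vary with the construct and organism, so confirm its identity. Start by reexamining your uncropped images. Then run wild-type, autophagy-deficient and reporter-free samples, with and without induction, on a 10% gel, and probe for both GFP and the red protein. Include a set with your partial lysosomal inhibition, which helps the fragment accumulate. The right band will react with both antibodies, increase with induction and be depleted in the mutants, though some may remain. It should also lack ATG8. Boiling can split red proteins such as mCherry at the chromophore, producing nearby bands regardless of genotype, so try 70°C for ten minutes if these interfere.

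Once it is validated, divide that band by the sum of itself and the full-length band, using unsaturated anti-GFP exposures. This is a relative index, so compare identically treated strains. The change over a time course estimates flux better than one endpoint.

If no autophagy-dependent GFP band appears, GFP is probably being degraded. Score the free red protein instead, or switch to a single GFP-ATG8 reporter.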